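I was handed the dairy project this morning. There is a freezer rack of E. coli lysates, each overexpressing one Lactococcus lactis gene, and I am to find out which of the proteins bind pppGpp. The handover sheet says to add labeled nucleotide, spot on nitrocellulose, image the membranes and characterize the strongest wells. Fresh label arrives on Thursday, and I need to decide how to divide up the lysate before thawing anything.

Each spot's center collects label held by any protein, including host and overexpressed GTP binders. Those could hide a selective binder, and following up only strong wells means I would never retest it.

Before budgeting repeats, then, I'll run all lysates both with and without 100 µM cold GTP. I'll standardize fraction bound by each plate's mean and standard deviation, per condition, and accept Z above 2.5 in either. The plain pass preserves proteins that bind both nucleotides.

Support for extra hits is slim, so I'll verify any newcomers as purified proteins.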